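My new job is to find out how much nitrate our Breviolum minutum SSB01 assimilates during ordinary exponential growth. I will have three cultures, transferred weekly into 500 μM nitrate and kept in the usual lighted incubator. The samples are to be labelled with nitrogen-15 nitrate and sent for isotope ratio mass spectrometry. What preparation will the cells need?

This strain and schedule make me think of nitrate reductase westerns. Such cultures give weak or missing bands even while growing well. For a positive control on a blot, I would withhold nitrogen for four days, restore 500 μM nitrate in the light without ammonium, and sample at three and six hours, which reliably gives a band.

But my readout is isotope incorporation. Labelled nitrogen accumulates in biomass whether or not an antibody can detect the enzyme, so a missing band cannot mislead me. Starving the cells could distort the very rate I have been asked for.

These are my steps.

1. I will keep all three cultures on their normal schedule and work during exponential growth.
2. I will collect unlabelled cells from each for background nitrogen-15, and measure the nitrate remaining in the medium.
3. I will add a small, known amount of labelled nitrate and calculate the resulting enrichment of the nitrate pool.
4. I will incubate under the usual light and temperature, taking timed samples and cell counts over a few hours.
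5. I will collect the cells on precombusted glass-fibre filters, rinse with nitrogen-free seawater, and dry them. A sample filtered immediately after labelling will reveal any carryover.
6. I will request both total nitrogen and atom percent nitrogen-15.
7. I will divide the cells' enrichment above background by the nitrate pool's enrichment above background, multiply by the nitrogen per cell at harvest, and divide by the incubation time. That gives nitrate nitrogen incorporated per cell per hour.

I will use the interval over which incorporation is linear and report the variation among cultures. The cells need no special preparation, so I will label them as they are.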